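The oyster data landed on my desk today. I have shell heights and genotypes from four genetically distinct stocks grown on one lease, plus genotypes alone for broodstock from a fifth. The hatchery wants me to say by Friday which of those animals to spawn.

I'll keep the intercept as my only fixed effect, ranking on u from y = μ + u + e, with u's covariance proportional to genomic relationships across all five stocks. A fixed stock term usually degrades ranking even inside an unmeasured stock, and fixed principal components occasionally wreck it. Random cross-validation would falsely reassure me, since every scored stock stays in training. Because reports conflict, I'll check by withholding whole stocks and correlating predictions with shell height within each. Extra terms must show consistent gains, and I'll inspect their worst case.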